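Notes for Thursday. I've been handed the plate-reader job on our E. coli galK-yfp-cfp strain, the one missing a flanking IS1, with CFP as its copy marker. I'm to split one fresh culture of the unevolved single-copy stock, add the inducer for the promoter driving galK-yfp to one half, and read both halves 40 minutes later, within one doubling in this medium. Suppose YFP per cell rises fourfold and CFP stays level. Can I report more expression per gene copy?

When does level CFP mislead? It does so after selection for higher galK expression, when cells with extra galK copies that the marker misses have had generations to spread. My two halves come from the same culture and are read less than one doubling later. No rare copy-number variant, however it formed, could take over in that time. Both halves therefore have the same gene dosage, and the difference is induction. I'll subtract blanks, normalize to cell density, and report the YFP ratio as increased expression per copy.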